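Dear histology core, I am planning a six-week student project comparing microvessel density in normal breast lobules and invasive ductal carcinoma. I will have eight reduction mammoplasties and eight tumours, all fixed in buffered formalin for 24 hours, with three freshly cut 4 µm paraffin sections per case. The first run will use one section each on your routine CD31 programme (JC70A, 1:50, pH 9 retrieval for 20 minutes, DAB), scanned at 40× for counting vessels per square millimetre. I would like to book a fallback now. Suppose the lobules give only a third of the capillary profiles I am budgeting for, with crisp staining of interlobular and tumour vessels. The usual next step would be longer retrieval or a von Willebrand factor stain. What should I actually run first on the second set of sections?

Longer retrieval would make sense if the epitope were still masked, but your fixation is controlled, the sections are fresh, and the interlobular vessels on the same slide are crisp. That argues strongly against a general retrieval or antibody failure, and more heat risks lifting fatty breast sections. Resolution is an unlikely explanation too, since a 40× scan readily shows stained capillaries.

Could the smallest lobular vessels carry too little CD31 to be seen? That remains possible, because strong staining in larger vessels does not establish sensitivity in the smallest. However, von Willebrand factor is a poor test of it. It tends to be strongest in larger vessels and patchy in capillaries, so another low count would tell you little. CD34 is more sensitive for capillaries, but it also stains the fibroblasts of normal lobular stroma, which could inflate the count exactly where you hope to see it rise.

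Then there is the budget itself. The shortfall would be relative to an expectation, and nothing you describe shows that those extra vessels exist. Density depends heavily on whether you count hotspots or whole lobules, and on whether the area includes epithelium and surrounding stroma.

Could the first slide distinguish an optimistic budget from capillaries that carry little CD31? Both would give sparse lobular profiles beside crisp larger vessels, so it could not. Yet the second would undercount your normal group selectively and exaggerate any increase in the tumours. You need an independent label that outlines capillary walls on the same section.

Reasoning does not identify that label or say which explanation is true. It has been found experimentally in breast tissue that many lobular capillaries can stain for CD36 while showing little CD31 or von Willebrand factor, whereas carcinoma vessels mostly show CD31 and lack CD36. Results differ between laboratories, so the size and generality of this are uncertain, and you should check it in your own material.

I would book a CD36 and CD31 double stain on the second sections of all sixteen cases, keeping your CD31 conditions unchanged. Count each vessel carrying either marker once, within consistently outlined areas, and report the share seen only with CD36. Exclude adipocytes by their shape, since they also stain. Before counting, confirm in a couple of normal cases that structures showing only CD36 are vessels, looking for red cells in single file or continuity with CD31-positive branches.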